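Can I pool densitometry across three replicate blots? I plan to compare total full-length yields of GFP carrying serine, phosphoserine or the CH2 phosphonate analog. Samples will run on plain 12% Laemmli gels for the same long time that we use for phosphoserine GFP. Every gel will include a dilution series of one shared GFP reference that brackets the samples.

Best answer: Variation between blots is the standard worry, and your shared dilution series handles it.

Reusing a natural residue's running conditions for its mimic can bias quantification, but only if the separation treats them differently. Phos-tag gels do: the analog can run far above both other forms and become diffuse on long runs, so its amount is underestimated.

Your gels are plain Laemmli, with no Phos-tag in them. On ordinary SDS-PAGE these forms run essentially together, so the long run gives no special disadvantage to the analog. Keep your usual timing, measure the full-length band in each lane, convert it to an amount using that blot's reference curve, and pool the three replicates.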